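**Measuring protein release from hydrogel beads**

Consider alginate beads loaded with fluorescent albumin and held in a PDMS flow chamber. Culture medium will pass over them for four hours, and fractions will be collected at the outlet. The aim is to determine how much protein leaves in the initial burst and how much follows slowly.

An outlet curve reflects both release from the beads and loss along the way. Untreated PDMS adsorbs albumin, which can make a burst appear smaller or later. The convenient precaution, applying the MPC polymer Lipidure-CM5206 from ethanol, can leave walls that still take up albumin.

Less is adsorbed when the polymer is applied at 0.5 wt% in absolute ethanol/chloroform, 1:9 by volume. This coating also tolerates several cycles of fixation, ethanol washing and heat sterilisation. Because chloroform is toxic and swells PDMS, the work belongs in a fume hood, beginning with brief contact on a spare chamber. Inspect it for warping and delamination, then coat the working chambers and dry them completely.

The reduction is established for 0.23 mg/mL albumin flowing for a few hours. Late fractions may be far more dilute, so pass standards spanning the expected range through a bead-free chamber and divide outlet by inlet concentration to obtain recovery.

For these beads, coat from ethanol/chloroform and interpret the release curve over the range in which recovery is close to complete.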